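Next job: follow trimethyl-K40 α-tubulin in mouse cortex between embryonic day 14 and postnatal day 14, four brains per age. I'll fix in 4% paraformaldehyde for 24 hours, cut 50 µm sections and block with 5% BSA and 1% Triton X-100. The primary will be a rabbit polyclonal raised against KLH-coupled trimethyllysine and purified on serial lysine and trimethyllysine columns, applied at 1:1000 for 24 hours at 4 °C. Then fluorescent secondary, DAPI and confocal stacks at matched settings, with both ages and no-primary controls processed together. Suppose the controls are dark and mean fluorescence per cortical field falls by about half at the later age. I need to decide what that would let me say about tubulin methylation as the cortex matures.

The tempting reading is that α-tubulin K40 trimethylation halves as the cortex matures. However, this antibody was raised and purified against trimethyllysine itself, so nothing selects for the sequence around tubulin K40. It will recognise many trimethylated proteins, including histones, calmodulin and eEF1A, and sections offer no separation by size. Dark no-primary controls show only that secondary binding and autofluorescence are low.

Histones are likely to contribute heavily, and nuclei are much more densely packed at embryonic day 14 than at postnatal day 14. Their spreading out alone could halve fluorescence per field with no change in tubulin. Excluding DAPI-positive areas would still leave the cytoplasmic targets.

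I need an antibody specific for trimethyl-K40 α-tubulin, checked against unmodified, acetylated and unrelated trimethylated peptides, with signal normalised to total α-tubulin. Alternatively, I can immunoprecipitate α-tubulin from fresh tissue and blot with this antibody, confirming the site by mass spectrometry.

As planned, the experiment would show only that overall trimethyllysine staining per field falls. It would not tell me whether tubulin methylation changes.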